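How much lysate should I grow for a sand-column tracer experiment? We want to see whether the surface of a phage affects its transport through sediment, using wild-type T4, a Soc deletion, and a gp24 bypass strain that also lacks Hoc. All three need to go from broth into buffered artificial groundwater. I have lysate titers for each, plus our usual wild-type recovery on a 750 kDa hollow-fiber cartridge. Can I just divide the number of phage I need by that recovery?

Not for the bypass strain. The membrane will retain it, but T4 lacking both gp24 and Hoc can lose infectivity during pumped filtration, even at low pressure. Hoc matters little for heat or pH tolerance, so this is easy to miss.

Put that strain through a gravity size-exclusion column, such as Sepharose 4B equilibrated in your groundwater, and collect the void-volume peak. Keep it cool and near neutral pH. The column dilutes, but you may be diluting your tracer for injection anyway.

If you need the cartridge, pilot a small portion of each mutant beside wild type at the intended pressure, flow and number of passes. Hold unpumped aliquots in groundwater for the same time. Titer the input, exchanged material, concentrate, permeate and controls in replicate that day, then calculate:

Recovery = (output titer × output volume)/(input titer × input volume).

Mutant-specific loss that the permeate, a system rinse and the unpumped control cannot explain suggests mechanical damage. The evidence is thin and does not cover groundwater, so size each lysate from that strain's own repeated recoveries.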